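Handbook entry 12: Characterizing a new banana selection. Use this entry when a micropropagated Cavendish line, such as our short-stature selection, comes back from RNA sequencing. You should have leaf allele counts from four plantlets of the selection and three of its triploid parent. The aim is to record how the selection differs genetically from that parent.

1. Keep sites heterozygous in all parental plantlets (depth above 10, more than five reads per allele), because loss needs a reliable baseline.

2. Map allele loss at covered sites in each derived plantlet separately. This matters most. Plantlets can differ in their deletions, so pooling or requiring agreement can erase even the commonest one.

3. Retain complete or partial losses spanning neighboring genes, even in one plantlet, because chimerism weakens signals. Judge noise between parental samples, since differences within the selection may be real.

4. Restore SNPs removed by cluster filters and inspect each run. Losing one copy moves surviving heterozygous sites toward 1/2.

5. Sequence two sites per region in DNA from dozens of plantlets and the parent, using roots, rhizomes and leaves. This tests prevalence and chimerism and excludes allele-specific expression.

6. Confirm copy number by digital PCR, because ratios only suggest deletion.

7. List point markers separately. Require presence in all four plantlets and absence from related cultivars, then validate in fresh plants, because markers must identify the whole line.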